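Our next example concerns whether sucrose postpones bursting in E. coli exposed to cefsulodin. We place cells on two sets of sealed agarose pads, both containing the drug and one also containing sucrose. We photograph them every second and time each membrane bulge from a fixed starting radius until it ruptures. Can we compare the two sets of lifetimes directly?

Think about what surrounds these cells. Under perfusion, moving liquid can tear bulges loose, and they then linger without growing. That is when you need a matched flow-only control and a separate outcome for detachment.

Here, both groups sit on sealed pads. There is no flow to pull bulges away, and the pads without sucrose already provide the right baseline. So yes, compare them directly. Censor bulges still intact when filming ends, plot the survival curves, and report the difference in median lifetime with a bootstrap interval.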